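A result can look solid merely because every repeat inherits the same starting point. That links both things I've been reading.

When long DNA repeats in tissue are sized by PCR, rerunning one product tests only the instrument. A fresh reaction can put the peaks elsewhere, possibly because few long molecules get copied, so chance bumps can pass for populations.

When neural network layers are matched to brain regions, the winning layer can hold across listeners yet change with the metric, since one metric reweights the network's features and another doesn't. Recruiting more listeners can't expose that.

Now for my own job.

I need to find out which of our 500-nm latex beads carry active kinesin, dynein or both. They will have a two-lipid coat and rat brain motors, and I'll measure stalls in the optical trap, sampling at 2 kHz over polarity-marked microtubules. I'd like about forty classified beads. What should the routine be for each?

If I set a bead down once, all its stalls inherit that landing. The landing corresponds to the PCR or the metric, and further stalls to reinjections or extra listeners. The mechanism differs: under a tenth of the surface is within reach of the track, and the bead probably can't rotate much. Even with the lipid coat, I'd file many mixed beads under a single motor.

One-way stalls tell me what is engaged in that orientation, and learning what is aboard takes new orientations. So I'll record several stalls, lift the bead clear, cut the trap briefly while watching it tumble, and retest on the same microtubule. Here I needn't discard findings that fail to recur, since clear pulls each way prove both motors. Otherwise I'll continue to six active placements, or fourteen if first landings split 80:20, and log placements as my n.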